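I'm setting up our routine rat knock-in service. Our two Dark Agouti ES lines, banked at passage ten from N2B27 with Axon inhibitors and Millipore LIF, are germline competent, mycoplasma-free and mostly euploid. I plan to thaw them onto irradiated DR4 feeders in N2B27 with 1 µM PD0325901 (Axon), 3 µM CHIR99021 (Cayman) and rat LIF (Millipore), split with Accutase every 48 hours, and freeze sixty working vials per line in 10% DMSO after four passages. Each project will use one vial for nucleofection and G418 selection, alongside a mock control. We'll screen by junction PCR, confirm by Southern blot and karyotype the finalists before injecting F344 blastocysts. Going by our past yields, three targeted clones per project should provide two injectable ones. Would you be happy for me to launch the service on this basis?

What the service must deliver is germline transmission, so I am checking how much the release tests say about that. Junction PCR and Southern blotting report the structure of the locus, and karyotyping reports the chromosomes. A correctly targeted, euploid clone that had lost developmental potential would pass all three.

Most of the workflow gives me little concern. DR4 feeders tolerate G418, the mock control shows whether selection kills unmodified cells, and the Southern blot should catch misleading PCR positives. Frequent Accutase passaging suits rat ES cells. They do drift chromosomally, but four passages is a short expansion and the finalists will be karyotyped.

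The detail I keep returning to is that germline competence was established with Axon inhibitors, whereas the working bank will use Cayman CHIR99021. It is nominally the same molecule and may well behave identically. However, rat ES cells have a narrow window for GSK3 inhibition. Too little weakens self-renewal, while too much drives β-catenin-dependent differentiation genes such as Cdx2 and brachyury, and 3 µM is already near the upper end. Feeders and LIF provide some buffering, but differences in salt form, purity or stock preparation could shift the effective dose, encouraging differentiation or favouring abnormal cells that tolerate it.

Would anyone notice in time? The cultures could still expand and yield resistant colonies, and nothing tests their quality before all 120 vials are frozen. Trouble would first appear as failed finalists or poor chimeras months later, across every project. The expectation of two injectable clones from three also assumes that the earlier culture conditions still hold.

I would launch after one precaution, which is to grow both lines for the four passages in Cayman and Axon CHIR99021 side by side, comparing growth, differentiation markers and chromosome counts before freezing the bank. If they match, proceed as planned, and otherwise bank the Axon cultures. I think a match is more likely than not, but the remaining risk would affect the entire service.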